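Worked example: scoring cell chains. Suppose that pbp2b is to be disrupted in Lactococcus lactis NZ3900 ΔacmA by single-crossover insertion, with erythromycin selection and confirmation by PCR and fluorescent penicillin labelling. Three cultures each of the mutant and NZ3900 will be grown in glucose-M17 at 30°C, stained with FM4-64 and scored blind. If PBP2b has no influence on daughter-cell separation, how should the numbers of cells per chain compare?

Let's write the two genotypes side by side. Our mutant has disrupted pbp2b, an integrated plasmid and a deletion of acmA. Our comparator, NZ3900, has intact acmA. So we must ask what that deletion does by itself.

AcmA is the major autolysin of Lactococcus lactis, and it cuts the wall joining daughter cells. Without it, cells keep dividing but stay attached in long chains. That is a large effect on exactly what we are scoring, and because only one strain has the deletion, it cannot cancel. FM4-64 will show us the individual cells, while PCR and penicillin labelling will confirm the disruption, but none of these separates the two causes.

We might also worry that the insertion disturbs neighbouring genes, or that a secondary mutation affects septa. Either is possible, but it would have to alter separation substantially to rival the loss of AcmA, and we have no specific reason to expect that. Complementation would address it if a difference remained against the proper parent.

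So even if PBP2b has no influence on separation, we should see many more cells per chain in the mutant. Roughly, we expect tens of cells or more, against mostly pairs and short chains in NZ3900. To test PBP2b, we should compare the mutant with its NZ3900 ΔacmA parent, ideally carrying a neutral insertion so that both grow in erythromycin, at the same growth phase and with equally gentle handling. In that comparison, no influence would mean similarly long chains in both.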